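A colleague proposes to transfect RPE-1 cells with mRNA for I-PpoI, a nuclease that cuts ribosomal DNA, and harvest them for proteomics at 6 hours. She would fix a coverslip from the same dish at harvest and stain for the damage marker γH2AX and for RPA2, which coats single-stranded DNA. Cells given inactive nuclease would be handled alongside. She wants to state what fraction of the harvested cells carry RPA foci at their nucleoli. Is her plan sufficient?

Yes, the plan fits the question. A lone late fixation causes trouble when the aim is to learn whether resection, the trimming of broken DNA into single strands, depends on cell cycle stage. In RPE-1 and U2OS cells given I-PpoI mRNA, resection is mostly limited to S/G2 during the first 2 hours and begins to show in G1 by about 4 hours. A 6-hour image therefore misses the initial restriction.

Her number, however, is meant to describe the material collected at 6 hours. Any G1 cell with foci at that moment goes into the lysate and belongs in the count, whenever its foci arose. An earlier coverslip would describe a state she is not harvesting.

She should score γH2AX and RPA2 in and around the nucleoli, where ribosomal DNA lies, and set the threshold for a positive cell from the inactive nuclease control. She should then divide the RPA-positive cells by all cells scored and label the result as the fraction at 6 hours. She can go ahead with the single fixation.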